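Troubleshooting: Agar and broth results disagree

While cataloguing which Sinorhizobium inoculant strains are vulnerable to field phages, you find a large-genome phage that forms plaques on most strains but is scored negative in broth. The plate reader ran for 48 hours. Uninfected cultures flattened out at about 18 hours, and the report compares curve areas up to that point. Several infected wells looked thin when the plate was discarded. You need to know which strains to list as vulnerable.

Wells that scored negative at 18 hours but ended up thin may have lysed after scoring stopped. An integral ending at the control's plateau cannot register such a drop, so it can make a wide host range look narrow.

Recalculate every pair from inoculation with phage through hour 24, dividing the infected curve's area by that of the same strain grown alone. Treat a quotient under 0.8 as vulnerable if uninfected replicates stay well clear of that value. Enter the first time the cumulative quotient crosses below 0.8 as a separate speed measurement.

With hosts this slow, look closely at hour 24. If infected cultures are still sinking relative to controls, or only sink later, try the 48-hour record and apply one longer window throughout. Plot the changed calls to tell delayed clearing from early clearing with recovery. Late lysis is documented too narrowly to infer it from genome size alone.

Check remaining disagreements by plating dilutions of purified phage. Broth can miss real hosts, particularly where plaques are turbid, so some mismatch may persist.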